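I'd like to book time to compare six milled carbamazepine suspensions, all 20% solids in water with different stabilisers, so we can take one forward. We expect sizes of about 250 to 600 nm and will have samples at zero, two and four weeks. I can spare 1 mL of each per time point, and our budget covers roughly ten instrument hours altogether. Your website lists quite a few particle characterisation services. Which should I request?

Request laser diffraction with polarised light microscopy at all three time points, plus a little powder X-ray diffraction (XRPD). Carbamazepine can convert to dihydrate needles in water, so the best stabiliser is likely to be the one that prevents coarse crystals. DLS alone can miss those.

Allow about six hours for diffraction on the 18 samples, including setup, and two for microscopy. Use the remaining two for XRPD on the starting powder and your best two candidates, fresh and at four weeks. Run these as wet pastes, since drying can reverse hydration. Raman is a good substitute if it is easier to book.

Your 1 mL should be enough with a small-volume cell. Ask for a submicron-capable instrument, Mie analysis and filtered, carbamazepine-saturated dispersant so that the fines don't dissolve. Shake each vial consistently, take an undiluted drop for microscopy first, and measure before any sonication.

If time gets tight, use microscopy alone at two weeks and drop anything with obvious needles. DLS plus microscopy is a reasonable cheaper option, but gives you no measure of the coarse fraction. I'd skip zeta potential, particle tracking and electron microscopy for this decision.

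Take forward the sample that redisperses easily, stays free of needles and changes least in D90. Book the first session for milling day, as conversion can start within hours.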